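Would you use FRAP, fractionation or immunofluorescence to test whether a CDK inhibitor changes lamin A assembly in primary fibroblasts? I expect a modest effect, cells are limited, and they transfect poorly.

I would use quantitative immunofluorescence, with and without detergent extraction before fixation. It measures endogenous lamin A in few cells and lets you account for cell cycle stage, which matters because a CDK inhibitor could shift the average simply by arresting cells.

Seed about 3,000 to 5,000 cells per well in a coated, glass-bottom 96-well plate, matching passage and confluence. Compare vehicle with two or three doses in triplicate wells, at about 2 to 4 hours for direct effects and 24 hours for slower ones. Fix half the wells directly in 4% formaldehyde for 10 to 15 minutes. Extract the others first in cold CSK buffer with 0.1 to 0.5% Triton X-100, piloting 1, 3 and 5 minutes. Pipette gently, because extracted cells lift easily. Permeabilize both sets after fixation.

Stain with DAPI and a lamin A-specific antibody, since many also detect lamin C. Add phospho-Ser22 lamin A/C as a potentially more sensitive readout, although it does not itself measure assembly. Mitotic cells in unextracted wells provide its positive control. A 30-minute EdU pulse helps with staging.

Take confocal sections of a few hundred interphase nuclei per condition, and measure the nucleoplasm-to-rim ratio and the signal retained after extraction within matched stages. Greater assembly should lower the first and raise the second. Run at least four independent experiments, and use their paired means for statistics. Confirm any effect with a second antibody, because assembly can mask epitopes.

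Fractionation is the better follow-up if you can spare a few hundred thousand cells per condition. Blot the soluble pool, where a small shift is proportionally largest, but remember that fewer mitotic cells alone will reduce it. I would choose FRAP only if you need exchange kinetics. It would probably require lentiviral delivery, recovery at the rim takes hours, and overexpression could swamp your effect.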